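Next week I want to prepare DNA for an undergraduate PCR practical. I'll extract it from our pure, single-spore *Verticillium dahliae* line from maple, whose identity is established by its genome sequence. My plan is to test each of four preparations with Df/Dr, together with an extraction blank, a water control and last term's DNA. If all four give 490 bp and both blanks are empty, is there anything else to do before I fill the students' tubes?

Your plan covers what you need. Extra work is called for when someone uses this band to put a name on an unidentified fungus. DNA from *Gibellulopsis nigrescens* cultures can produce a band of the same size, an effect known from one laboratory and still without an explanation. For a new identification of any consequence, I would therefore run that species as a control and place the isolate's ITS sequence in a tree of trusted references.

Your maple line is pure, and its genome sequence has already settled what it is. You are asking only whether four new extracts of it amplify, and a band with clean blanks answers that.

Test them at the dilution and cycling settings that the class will use, with last term's DNA and a ladder on the same gel. Redo any preparation that fails, and track down the contamination if either blank shows a product. If the gel looks as you describe, aliquot the DNA and go ahead with the practical.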